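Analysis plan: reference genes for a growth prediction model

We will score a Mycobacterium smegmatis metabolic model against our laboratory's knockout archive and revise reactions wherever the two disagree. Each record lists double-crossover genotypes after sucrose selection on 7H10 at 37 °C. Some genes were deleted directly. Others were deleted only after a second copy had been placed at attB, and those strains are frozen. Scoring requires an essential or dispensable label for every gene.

Genes deleted only in merodiploids will start as unresolved. Their records measure mutant recovery, which also depends on competition and sucrose survival. Labeling them essential could make us remove a real bypass from the model. How often such labels are wrong is unknown, so each will be tested.

After reconfirming the native deletion, we will transform each strain with equal amounts of empty and gene-carrying attB vectors bearing a new marker. Plates will select only that marker, match the modeled conditions, and be kept for late colonies. A swap counts once the resident marker is lost and the genotype is verified. For nulls, PCR and Southern blot must show no intact copy anywhere.

Labels will follow verified swaps per microgram:

- Comparable yields mean dispensable, and the resulting null will be kept for growth measurements.
- Swaps with only the gene-carrying vector support an essential label.
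- Very rare nulls will be sequenced for suppressors before labeling.
- Failure of both vectors is uninformative and will prompt regulated depletion.

Unresolved genes will neither enter the score nor justify model revisions.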